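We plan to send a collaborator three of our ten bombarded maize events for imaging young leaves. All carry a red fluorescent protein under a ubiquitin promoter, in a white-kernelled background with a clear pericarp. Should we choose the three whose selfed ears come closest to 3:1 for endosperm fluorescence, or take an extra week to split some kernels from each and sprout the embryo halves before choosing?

Pigment masking the signal would be most people's concern, but your white kernels and clear pericarp dispose of that.

My concern is that the first option certifies a tissue nobody will image. Expression in one part of a seed needn't extend to another part with the same DNA. Your ratios would describe endosperm, whereas the leaves come from the embryo, so you might ship beautiful kernels that grow into dark plants.

This happens in bombarded wheat, despite a constitutive promoter. Fluorescent seedlings fall about 10% short of fluorescent endosperms overall, an occasional event has none, and the tissues can disagree even when the endosperm fits 3:1. Complex inserts may become silenced, or triploid dosage may matter, but the cause is unsettled. For your maize it is only a suspicion, which a week will let you test.

Take the second option. Split about forty kernels per event, dark ones included, and give both halves the same number. Score the endosperm, sprout the embryo half, and score its first leaf. For each event, divide the number positive in both by the total with positive endosperm. Send the three that combine good leaf signal with the best agreement, tell your collaborator those fractions, and ask them to make their final choice of plants on the leaves.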